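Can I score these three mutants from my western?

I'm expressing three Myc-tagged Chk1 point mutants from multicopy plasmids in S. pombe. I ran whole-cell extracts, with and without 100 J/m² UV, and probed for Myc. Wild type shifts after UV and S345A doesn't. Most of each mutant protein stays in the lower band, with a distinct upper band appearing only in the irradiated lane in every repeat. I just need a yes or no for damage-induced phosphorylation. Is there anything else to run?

Score all three as "yes" using the blots you already have. Each mutant gives a clear, reproducible, damage-induced shift, which is the usual evidence of Chk1 phosphorylation, and your wild-type and S345A controls behave as they should.

The trouble with these blots arises when a mutant shows no shift. With multicopy plasmids, a fairly small part of the Chk1 pool moves up, and a mutation can make that part too small to see even while wild type shifts alongside it. Such a mutant needs immunoprecipitation from about 10 mg of extract, followed by phospho-S345 and tag blots, before anyone calls it negative. You have a distinct upper band in every irradiated mutant lane, so you have no apparent negative to follow up. The heavy lower band is expected with this expression system.

Show the untreated and treated lanes side by side, include both controls, and state that the proteins were expressed from multicopy plasmids. Keep the claim to damage-induced phosphorylation, since a shift alone doesn't establish that the checkpoint works.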